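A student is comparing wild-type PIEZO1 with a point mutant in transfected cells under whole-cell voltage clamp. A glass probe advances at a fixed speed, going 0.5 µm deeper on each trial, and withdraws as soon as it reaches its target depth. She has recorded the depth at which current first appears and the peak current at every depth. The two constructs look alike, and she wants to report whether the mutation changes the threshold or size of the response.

The probe never dwells on the cell, and both measurements come from the rise and peak of the response.

**Question 1. When can similar poking responses hide a real difference, and does that apply here?**

The trouble arises when current decay under a stationary probe is read as inactivation. The cell relaxes during the hold, force declines, and channels probably deactivate, so an inactivation mutant can appear normal. Such a claim needs pressure clamp, even after a negative result. Laboratories differ on how strong this masking is, and anyone studying decay should check it with both stimuli. This student has no hold period and interprets no decay. Poking suits her question, and she can proceed as planned.

**Question 2. How should she analyse the recordings?**

1. She applies the same seal quality and series resistance criteria to both groups and confirms that holding potential and probe speed were matched.
2. She subtracts the baseline current from each sweep.
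3. She defines threshold as the first depth beyond cell contact at which current exceeds a fixed noise criterion.
4. She divides each peak by cell capacitance to obtain current density.
5. She plots density against depth for every cell.
6. She compares thresholds, and densities at a common depth, treating cells as the observations and accounting for transfection day.
7. She reports each difference with its confidence interval.

**Question 3. What may she conclude if the groups still agree?**

She may write that the mutation did not detectably alter the threshold or peak amplitude of poke-evoked currents. The confidence intervals show how large a change could have escaped notice, and more cells would narrow them. Her sentence names the stimulus and covers exactly what she measured, so it needs no additional suction experiment to stand.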